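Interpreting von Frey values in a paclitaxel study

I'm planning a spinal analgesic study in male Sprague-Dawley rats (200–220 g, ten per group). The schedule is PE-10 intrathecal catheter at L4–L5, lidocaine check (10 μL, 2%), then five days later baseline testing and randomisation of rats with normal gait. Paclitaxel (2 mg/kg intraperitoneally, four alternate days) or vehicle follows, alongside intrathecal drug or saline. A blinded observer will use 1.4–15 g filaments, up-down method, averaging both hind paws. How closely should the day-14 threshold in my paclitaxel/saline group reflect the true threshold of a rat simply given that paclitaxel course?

The PE-10 catheter lies among the roots supplying the hind paws, so irritation could lower thresholds independently of paclitaxel. To distort day 14, however, it would have to persist for nearly three weeks after surgery. Surgical sensitivity usually fades within days, and substantial root injury should show in your gait screen or postoperative baseline. Your catheterised vehicle/saline rats would reveal any later drift.

The paclitaxel/saline value should therefore closely reflect that of a rat given paclitaxel alone. As a rough estimate, expect a fall from 12–15 g to 3–7 g, within your filament range, with the mean of ten rats uncertain by a gram or two.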